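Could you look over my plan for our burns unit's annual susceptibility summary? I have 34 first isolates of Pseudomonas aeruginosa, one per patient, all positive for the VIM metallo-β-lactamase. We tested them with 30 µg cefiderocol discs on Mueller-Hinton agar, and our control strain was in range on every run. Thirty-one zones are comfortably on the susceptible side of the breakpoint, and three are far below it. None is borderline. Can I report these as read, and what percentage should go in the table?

Yes, you can use the ordinary disc interpretation. Small cefiderocol zones are a particular concern in metallo-β-lactamase-producing Enterobacterales, such as NDM-producing Klebsiella. In those organisms, even zones below the area of technical uncertainty often belong to susceptible isolates, so every resistant or uncertain result needs iron-depleted broth microdilution. Your isolates are VIM-producing Pseudomonas, in which that problem appears to be largely absent.

I would proceed as follows.

1. Check that the worksheets show pure cultures, a 0.5 McFarland inoculum and incubation in air at 35 ± 1°C for 18 ± 2 hours. Your controls are already satisfactory.
2. Check that the zones were read according to current EUCAST guidance, including its advice on colonies within the zone, and that no product warning affects your discs or agar.
3. Apply the current breakpoint for P. aeruginosa. Take care to use the Pseudomonas table, since disc breakpoints are specific to the organism group.
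4. Report the 31 large zones as susceptible and the three small zones as resistant. You have no borderline results to resolve. Follow your usual policy for referring unusual resistant isolates.
5. Divide the susceptible isolates by all isolates tested. This gives 31/34, or 91%.
6. State in the table that these are first isolates of VIM-producing P. aeruginosa tested by disc diffusion, and name the breakpoint version. Show the counts too, since each isolate moves the figure by about three percentage points.

The evidence on disc performance covers few disc and agar combinations, so if you change supplier, you can check the new materials against some isolates with known minimum inhibitory concentrations. Nothing you describe calls for holding these reports or retesting the collection. Enter 91% susceptible.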